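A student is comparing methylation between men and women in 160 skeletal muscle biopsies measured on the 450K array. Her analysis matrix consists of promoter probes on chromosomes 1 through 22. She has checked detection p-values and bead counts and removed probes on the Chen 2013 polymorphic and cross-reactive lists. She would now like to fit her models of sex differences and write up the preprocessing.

Question 1. Her matrix holds only chromosomes 1 through 22. Why would an array specialist notice that?

Answer. A study of sex differences often includes X and Y, which polymorphic-probe lists cover unevenly. The Chen polymorphic list flags nothing on either. It does cover the autosomes, however, and every probe she will test is autosomal. Comparing men with women does not change that coverage.

Question 2. What change to the project would call for extra work?

Answer. Adding X probes would, because the list would leave them unscreened for variants, whatever its overall exclusion rate. She would then tally each list against the manifest by chromosome and choose a recent annotation, anticipating about 150–180 flagged X probes at allele frequencies over 1%.

Question 3. How should she proceed with the project as it stands?

Answer. She should keep her standard filters and fit the models, with suitable covariates and multiple-testing correction. Her write-up should give the list versions, frequency threshold and numbers removed, and say that the results concern autosomal promoters. No additional filter is needed.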